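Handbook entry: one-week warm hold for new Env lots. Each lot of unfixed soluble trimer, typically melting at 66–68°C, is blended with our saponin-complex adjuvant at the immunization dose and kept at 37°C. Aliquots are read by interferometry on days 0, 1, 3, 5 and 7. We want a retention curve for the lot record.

These curves arise as warm protein gradually loses the folded surfaces that antibodies recognize, at a pace that depends heavily on the adjuvant. In carbomer-lecithin, unfixed Env can lose all detectable binding within three days, which calls for sampling within hours. Our blend uses saponin complexes, where roughly half typically remains after a week, so keep the usual schedule.

1. Measure untreated protein and an adjuvant-only blank, to establish the starting response and background.
2. Read each aliquot with a quaternary-specific apex antibody and a CD4-binding-site antibody that recognizes both monomer and trimer. Stay in the linear range so that responses track the amount of bindable protein.
3. Calculate each retention as 100 × response at time t / untreated starting response. Dividing one antibody's signal by the other would hide shared loss.
4. Report open-form antibody binding directly and run a native gel, because trimer can disappear without open forms appearing.
5. File the measured curve. The figure of one half rests on few trimers, so each lot needs its own measurement.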